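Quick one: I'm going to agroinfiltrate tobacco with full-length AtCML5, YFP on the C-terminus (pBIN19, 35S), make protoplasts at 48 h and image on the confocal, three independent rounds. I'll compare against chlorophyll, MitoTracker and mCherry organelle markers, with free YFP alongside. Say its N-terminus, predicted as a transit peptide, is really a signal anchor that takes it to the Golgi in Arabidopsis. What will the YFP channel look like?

Having YFP on the C-terminus is what matters here, because it leaves the N-terminus free to do its job. A signal anchor will insert into the ER membrane, stay uncleaved and carry the fusion on to the Golgi, most likely with the calmodulin-like domain and YFP facing the cytosol. That machinery is well conserved, so tobacco should treat it as Arabidopsis does, whatever the predictor called it.

I did wonder about 35S overloading the sorting. An excess of a Golgi membrane protein tends to back up in the ER or spill further along the secretory pathway, so your brightest cells may have a faint network or rim as well. To change the answer, that would have to swamp the Golgi signal across the whole range of expression. Standard plant Golgi markers are themselves signal-anchor fusions, routinely driven by 35S and imaged at about two days, and they give clear Golgi labelling. Overload also wouldn't turn an anchor into a chloroplast import signal. Just image moderately bright cells, as you normally would.

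So expect many small, bright puncta, roughly a micrometre across, scattered through the cytoplasm between the chloroplasts and around the vacuole. Some may resolve as discs or little rings, and they may move in healthy protoplasts. They won't coincide with chlorophyll. They can look like mitochondria at a glance, but they will be separate from the MitoTracker spots, and from peroxisomes if you have that marker. They should largely overlap with Golgi mCherry, perhaps with a slight offset if the two occupy different cisternae.

Your free YFP will fill the cytosol and nucleus diffusely, while CML5-YFP should give a dotted Golgi pattern with a dark nuclear interior in all three rounds.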